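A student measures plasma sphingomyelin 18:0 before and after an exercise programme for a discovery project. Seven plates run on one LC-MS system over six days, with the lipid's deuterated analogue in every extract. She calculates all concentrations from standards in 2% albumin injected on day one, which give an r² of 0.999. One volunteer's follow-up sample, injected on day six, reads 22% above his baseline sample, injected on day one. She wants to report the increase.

Question 1. Has she shown that his sphingomyelin rose?

Answer. She has not. The ratio of analyte to internal standard can drift over days even when the two co-elute, especially for sphingolipids. Results are scaled by roughly the current slope divided by the slope applied, so a slope about a fifth steeper on day six would explain the whole increase. Her r² describes only the first day's line.

Random error also matters. The relative difference between two single results has a standard deviation of about √2 times the coefficient of variation (CV). If her CV were 20%, that would be 28%. She should remeasure both samples in alternating replicates next to a new curve.

Question 2. How should she have calibrated the full run?

Answer. The key is to give every plate a complete calibration series and use the closest one for each injection. She should space the series evenly, ideally finish with another, and randomise baseline and follow-up samples across the run. Each plate also needs about six pooled quality controls (QCs) distributed through it.

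She then fits each series separately as R = a + bC, weighted 1/C, with R the area ratio and C the concentration. A usable curve has r² above 0.99 and at least six standards within 25% of nominal. Every sample and QC is converted by C = (R − a)/b, taking a and b from the usable curve nearest in injection time.

Question 3. How would she know that this had worked?

Answer. She should plot slopes and QC concentrations against injection time, then compare the QC CV from one curve with that from the nearest curves. Corrected QCs should be level, show no steps between curves and have a CV within 25%. The drift's cause and usual direction are unknown, so only her own data can settle this. Pooling curves removes no time trend and is justified only when slopes and QCs are stable.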